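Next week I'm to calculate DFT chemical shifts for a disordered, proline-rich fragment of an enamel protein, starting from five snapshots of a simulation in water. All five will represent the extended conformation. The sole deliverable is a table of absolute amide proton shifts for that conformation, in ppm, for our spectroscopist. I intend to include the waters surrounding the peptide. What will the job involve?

A proline-rich peptide and five hydrated snapshots make me pause. When that little sampling is used to tell very compact from very extended conformations, explicit waters remove most of the separation. For that job I'd begin with empirical predictors and use continuum-only DFT as needed, testing with and without waters because labs' findings differ.

But I have one conformation, and the request is for absolute amide proton shifts. There is no separation between states to lose. Continuum alone puts these shifts too low, and explicit waters bring them closer to experiment, so my original setup suits the job.

First, I'll extract each snapshot with every whole water molecule within 4 Å of the peptide. I'll make sure nothing is split across the periodic boundary and that protonation states and total charge match the intended pH.

Second, I'll embed each cluster in COSMO continuum with a dielectric constant of 78.4 to represent the more distant solvent.

Third, I'll calculate isotropic shieldings, using one functional and basis set for all five clusters, and confirm that each calculation converges.

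Fourth, I'll calculate the proton shielding of the spectroscopist's reference compound at the same level. Each shift is the reference shielding minus the amide proton's shielding. Prolines within the chain have no amide proton, so they get no entry.

Fifth, I'll average the five shifts for each remaining amide and record the standard deviation and frame count, so the spread is visible. If a value looks odd, I'll inspect that frame for a preparation error.

Finally, I'll list the solvent treatment and referencing beneath the table. I'm keeping the waters and preparing the five inputs.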